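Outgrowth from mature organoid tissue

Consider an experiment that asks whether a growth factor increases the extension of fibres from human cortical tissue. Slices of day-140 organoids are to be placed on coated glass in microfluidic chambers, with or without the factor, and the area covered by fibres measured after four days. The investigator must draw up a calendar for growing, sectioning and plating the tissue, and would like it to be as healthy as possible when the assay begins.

A freshly cut slice attaches to coated glass, whereas one that has floated for days or weeks does not. This knowledge comes from bench experience, and the mechanism remains unexplained. The cut surface may heal, or the slice may round up and touch too little glass.

The calendar must therefore be built around attachment. Because organoids beyond roughly 100 days often contain a necrotic core, it is tempting to section them young and store the slices in suspension. Doing so protects the interior but sacrifices the adhesion on which the measurement depends.

The working procedure is to culture the organoids whole until day 140, section them at 200–250 µm, and plate after 1–3 hours of recovery in the incubator. The three-hour figure reflects practice and is not a measured deadline.

Some necrosis is accepted in exchange. Cortical organoids generally have less than unguided organoids, and the dead centre tends to separate at sectioning or within days. The ring that remains attaches and sprouts, and should be included in the assay.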